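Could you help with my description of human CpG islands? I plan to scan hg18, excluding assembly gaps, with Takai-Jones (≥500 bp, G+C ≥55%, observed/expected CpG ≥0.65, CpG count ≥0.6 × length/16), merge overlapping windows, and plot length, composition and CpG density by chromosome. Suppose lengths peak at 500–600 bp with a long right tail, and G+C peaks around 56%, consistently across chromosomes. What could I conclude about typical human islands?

Let's draw the two histograms and mark our cutoffs on them. Length cannot fall below 500 bp, and its peak is at 500–600 bp. G+C cannot fall below 55%, and its peak is at 56%. Both peaks sit against walls that we put there.

Could the genome happen to prefer those values? We would need a real mode at both of our chosen boundaries. The simpler explanation is that sequences become rarer as they get longer and richer in G+C, so wherever we cut, the first surviving bin is the fullest. The algorithm adds to this, because it extends and merges windows, then trims until the criteria are just met. A core at 65–70% G+C can thus absorb poorer flanks until its average approaches 55%, and a short core can be padded to 500 bp. That is enough to produce both peaks.

Does agreement across chromosomes help us? We applied the same rule to every chromosome, so we expect the same pile-up on each. The long tail is more informative, since it shows that extended CpG-rich regions exist, although merging affects their exact lengths.

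So we can describe the segments Takai-Jones selects, but we cannot conclude that typical human islands are 500–600 bp long with 56% G+C. Let's rerun with minimum lengths of 200 and 1,000 bp and G+C cutoffs of 50% and 60%, changing one at a time. We should expect the peaks to follow the cutoffs. For biological dimensions, we need independently defined boundaries, such as experimentally mapped unmethylated regions.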